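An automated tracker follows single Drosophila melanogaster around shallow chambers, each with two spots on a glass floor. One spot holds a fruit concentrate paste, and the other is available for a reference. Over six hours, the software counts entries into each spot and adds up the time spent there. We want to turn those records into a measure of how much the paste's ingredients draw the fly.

The customary measure divides entries at the paste by entries at water, which credits the ingredients with everything that distinguishes the two spots.

To see this, write expected entries in a simple model as A × D × F. Here A reflects activity in that chamber, D is the appeal of the deposit as a moist object, and F is the ingredient effect, equal to 1 for a blank. Within a chamber, A cancels:

Paste/water = F × D(paste)/D(water).

Flies can favour a nutrient-free gel severalfold over water, so this ratio may be large even when F is 1. Topping up the water may not fix that.

Now substitute an equal volume of plain agar that persists for six hours:

Paste/agar = F × D(paste)/D(agar).

This approaches F insofar as the deposits are physically alike. Measure it directly, with confidence intervals across flies, and treat dwell time separately.

In additional chambers, measure agar/water to estimate the blank's own pull, which is not established for this apparatus. Never multiply ratios across pairings, because the model is only approximate and agar gets much less attention beside food.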